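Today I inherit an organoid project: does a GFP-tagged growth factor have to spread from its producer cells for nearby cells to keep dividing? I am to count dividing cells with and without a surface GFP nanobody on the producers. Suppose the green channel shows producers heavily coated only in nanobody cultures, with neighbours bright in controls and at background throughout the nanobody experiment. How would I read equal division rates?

Equal rates arise either when cells manage without the spreading factor or when the trap never removes it. The second happens with tagged EGL-17 in worms, where Morphotrap shows no visible capture and migration stays normal despite needing dispersal.

Here, though, the producers are coated and their neighbours have lost the signal. Capture and depletion are both in my images, so whatever defeats that worm pairing isn't operating. I'll count as planned and report equal rates as showing that division continues without detectable spread of this factor.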